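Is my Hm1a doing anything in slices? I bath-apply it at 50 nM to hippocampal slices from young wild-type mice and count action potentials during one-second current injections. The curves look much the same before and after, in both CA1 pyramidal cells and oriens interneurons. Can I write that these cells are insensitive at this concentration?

Best answer: You can't conclude that yet. Prolonged somatic injection can hide this drug's effect, probably by bypassing the dendritic boost that synaptic input receives. Place a stimulating electrode on the Schaffer collaterals and find the strength at which about five of ten shocks at 1 Hz trigger a spike. Lock that setting, apply Hm1a, and count successes again. At this midpoint, a small voltage gain converts many misses. Look for a rise in both cell types, pyramidal cells included, with inhibition left unblocked. Judge it across cells against vehicle applied for equally long.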